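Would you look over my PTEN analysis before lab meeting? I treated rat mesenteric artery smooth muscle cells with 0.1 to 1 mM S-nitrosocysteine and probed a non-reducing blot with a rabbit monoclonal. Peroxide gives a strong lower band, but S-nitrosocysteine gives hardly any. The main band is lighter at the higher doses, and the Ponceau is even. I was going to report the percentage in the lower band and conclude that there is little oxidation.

Your main band fades despite even loading, and no lower band grows to replace it. That is how oxidation looks when the antibody recognizes the product poorly. Your percentage counts only visible PTEN, so it could miss most of the response.

Divide each upper, reduced band by its Ponceau lane total to obtain R. Present 100 × (1 − R_dose/R_untreated) as loss of reduced PTEN.

Then try to bring the signal back. Take all the lysates, remove residual alkylator if you used one, and set up vehicle, 20 mM DTT and 20 mM ascorbate aliquots. Leave them covered from light for 30 minutes at 25°C, stop with non-reducing sample buffer containing 100 mM maleimide, and compare on one blot.

Full restoration by DTT shows that the loss was reversible oxidation. Failure of ascorbate, once validated on a known S-nitrosothiol, makes a disulfide likely. If DTT also fails, consider degradation, irreversible oxidation or inadequate reduction. Describe epitope masking as a possible explanation, since it has not been shown directly.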